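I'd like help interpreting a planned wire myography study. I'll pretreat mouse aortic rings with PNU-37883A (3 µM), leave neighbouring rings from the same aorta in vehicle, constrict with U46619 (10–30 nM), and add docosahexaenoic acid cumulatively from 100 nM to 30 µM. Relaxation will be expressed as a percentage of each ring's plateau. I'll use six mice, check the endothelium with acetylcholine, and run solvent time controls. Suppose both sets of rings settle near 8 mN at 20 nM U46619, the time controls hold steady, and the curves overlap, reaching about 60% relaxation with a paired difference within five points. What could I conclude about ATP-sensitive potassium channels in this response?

Percentage relaxation depends on starting tone, so the first consideration is whether PNU-37883A changes the constriction. Closing potassium channels could depolarise the muscle and strengthen the response to U46619. To conceal a real effect, however, this would require an appreciable difference in tension or agonist concentration. Both groups settle near 8 mN at the same 20 nM, and the time controls hold steady, so that explanation does not hold up.

A second possibility is that the channels were never adequately blocked. A concentration of 3 µM should substantially inhibit vascular Kir6.1/SUR2B channels, making outright failure unlikely. Showing that it suppresses relaxation to levcromakalim or pinacidil in spare rings would confirm this. Relaxation of about 60% also leaves ample room to detect inhibition.

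The supported conclusion is that PNU-37883A-sensitive vascular ATP-sensitive potassium channels are not required for DHA relaxation of U46619-constricted mouse aorta over this concentration range. If the confidence interval for the paired difference also lies within five points, any net contribution is less than roughly a tenth of the response. The result does not identify the actual mechanism or necessarily extend to resistance arteries and other constrictors.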